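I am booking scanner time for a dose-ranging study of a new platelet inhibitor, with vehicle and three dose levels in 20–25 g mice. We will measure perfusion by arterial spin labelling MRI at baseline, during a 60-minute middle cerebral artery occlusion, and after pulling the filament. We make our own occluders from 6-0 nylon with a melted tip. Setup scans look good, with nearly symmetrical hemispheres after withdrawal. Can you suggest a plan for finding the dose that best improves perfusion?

Change the occluder before you book the main study. Those symmetrical scans mean that untreated mice already reperfuse almost completely, as often happens when nylon simply plugs the vessel. Every dose would meet the same ceiling, and you could get a flat curve from an effective inhibitor. A collagen coat is intended to provoke thrombosis that remains after the filament leaves, and may hold recovery to around a third of baseline.

1. Prepare lengths of about 20 mm. Complete the heat-blunting, marking and disinfecting now, so that the collagen never meets heat or solvent.
2. Weigh a dry batch on a microbalance.
3. Dip the insertion ends again and again in a 1 mg/ml suspension of the fibrillar collagen used for platelet aggregometry, then air-dry. Soluble culture collagen may not work as well.
4. Reweigh and divide the increase by the filament count. You want about 5 µg apiece, or 200 µg across forty. There is no established dip count or coated length, so find yours and hold them constant.
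5. Measure the tips again, keep them dry until use, and omit heparin from your lines.
6. Run vehicle-only mice with coated or bare occluders of matching diameter. Calculate 100 × perfusion / baseline in a fixed cortical region. Require less than 20% during occlusion, withdraw at 60 minutes and scan through the following hour.
7. Proceed if coating leaves a sustained deficit. Near-complete recovery calls for checking the collagen's activity and amount, while excessive deaths call for a lighter coat.
8. Set the four group sizes from the pilot's variability. Remove failed occlusions and perforations, but never a mouse that merely reperfuses badly.
9. Compare perfusion across doses, and corroborate it with neurological scores and swelling-corrected infarct volumes at 48 hours.

Do not skip the pilot. The evidence for coating is early and Doppler-based, cerebral thrombi have not been directly demonstrated, and the response to conventional antiplatelet drugs is not established.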